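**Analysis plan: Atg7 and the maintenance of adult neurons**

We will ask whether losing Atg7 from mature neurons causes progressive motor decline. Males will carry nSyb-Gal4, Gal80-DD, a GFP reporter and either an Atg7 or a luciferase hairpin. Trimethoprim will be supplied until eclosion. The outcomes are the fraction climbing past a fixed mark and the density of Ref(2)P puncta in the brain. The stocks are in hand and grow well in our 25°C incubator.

An adult's climbing score reflects damage acquired at any age, including before eclosion. Because trimethoprim-stabilized Gal80-DD only partly blocks nSyb-Gal4 at 25°C, routine rearing would mix developmental and adult effects. Our primary analysis will therefore use flies raised on 1 mM trimethoprim at 18°C and placed on plain food at 25°C upon emergence.

We will first score larval puncta at both temperatures, with and without drug, since evidence for this schedule does not yet extend to our hairpin. Puncta will be scored again in day-1 and older brains. Neither eclosion rate nor absent GFP will count as proof of repression, as both can accompany harmful leak. GFP immunostaining on days 1 and 7 will serve to confirm induction.

Climbing will be recorded on day 1 and weekly in six cohorts of 12 males per genotype, with cohort as the replicate. We will infer adult onset only if the genotypes begin alike and then diverge. An initial deficit will be treated as suspected leak, and any early excess of puncta will be reported as residual knockdown.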